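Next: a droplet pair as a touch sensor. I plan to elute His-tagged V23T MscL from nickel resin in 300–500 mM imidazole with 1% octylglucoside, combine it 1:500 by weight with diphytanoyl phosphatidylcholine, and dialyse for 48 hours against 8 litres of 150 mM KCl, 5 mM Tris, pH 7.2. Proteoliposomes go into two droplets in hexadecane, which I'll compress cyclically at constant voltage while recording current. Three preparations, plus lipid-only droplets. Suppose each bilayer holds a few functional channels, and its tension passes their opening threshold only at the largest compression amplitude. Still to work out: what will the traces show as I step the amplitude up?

Octylglucoside deserves the first look, because besides solubilising MscL it can make bilayers leaky and lower the interfacial tension that loads the channel. However, 1% is about 34 mM, and its high critical micelle concentration makes it readily dialysable. For a sample of a few millilitres, equilibration against 8 litres leaves roughly 10 µM, around a thousandfold below the concentrations that dissolve membranes. Forty-eight hours should bring it near that level. The same dilution reduces imidazole to roughly 0.1–0.2 mM, too little to matter beside the salt and Tris, and also removes free nickel carried from the resin.

Hexadecane can remain within the bilayer and alter its thickness and mechanics, while the bulky diphytanoyl chains and the His tag could shift gating. These effects would matter if they put the threshold beyond reach, but the channels are stipulated to be functional and to cross it at the largest amplitude.

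Compression itself also changes the bilayer area, and hence its capacitance, producing current even at constant voltage. For an illustrative change of 100 pF per second at 100 mV, this is 10 pA. A fully open MscL in 150 mM KCl should conduct roughly 1.5–2 nS, giving 150–200 pA at that voltage. With slow cycling, the background is therefore much smaller and smoother than an opening.

At the lower amplitudes, the traces should show only a smooth periodic capacitive current that grows with each step, perhaps with a rare flicker just below threshold. At the largest amplitude, abrupt openings should appear on top of it, clustered around peak tension during compression and closing on relaxation. Many may be brief substates, with occasional full or stacked openings, and some cycles may have none. Event frequency will vary among the three preparations, while lipid-only droplets should show just the capacitive waveform throughout.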